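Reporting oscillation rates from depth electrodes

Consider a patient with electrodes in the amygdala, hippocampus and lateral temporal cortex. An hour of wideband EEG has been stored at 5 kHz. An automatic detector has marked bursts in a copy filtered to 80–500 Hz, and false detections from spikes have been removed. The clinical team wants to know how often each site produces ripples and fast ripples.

A filter's passband does not define the frequencies of the events detected through it. The shorter an oscillation, the wider its spectrum, so the upper flank of a powerful 68 Hz burst can register as an event. Its filtered spectrum then peaks near the band edge, mimicking a slow ripple. Neither a sharper filter nor spike rejection prevents this.

Classification therefore uses the unfiltered EEG. Compute a Stockwell time-frequency transform over one second centered on the event, and read the spectrum when the filtered signal's Hilbert envelope is greatest. After attending to any 60 Hz line noise, search 60–500 Hz for a peak separated from slower activity by a trough. Tabulate three rates for each channel: gamma below 80 Hz, ripples from 80 to under 250 Hz, and fast ripples at 250–500 Hz.

Gamma may account for around a fifth of detections, but evidence for that proportion is limited, and it should be measured locally. The distinction matters most for band-specific rates and less when all oscillations are pooled.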